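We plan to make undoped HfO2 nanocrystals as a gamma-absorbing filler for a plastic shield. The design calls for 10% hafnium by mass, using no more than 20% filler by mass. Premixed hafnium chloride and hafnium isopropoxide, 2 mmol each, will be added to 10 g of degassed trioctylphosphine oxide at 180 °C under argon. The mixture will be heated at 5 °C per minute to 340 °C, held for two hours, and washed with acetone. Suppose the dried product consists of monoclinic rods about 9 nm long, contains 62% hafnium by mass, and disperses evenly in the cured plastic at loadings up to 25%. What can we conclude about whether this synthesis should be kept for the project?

The charge contains 4 mmol of hafnium, enough for about 0.84 g of oxide. The chloride and isopropoxide should exchange ligands and condense on heating, with the carbon leaving mainly as isopropyl chloride and propene. Some precursor could hydrolyse early or remain dissolved and be lost in the acetone. That would affect particle size or yield, but the recovered solid has already been characterized.

Pure hafnium dioxide is about 85% hafnium, so 62% corresponds to roughly 73% oxide and 27% other material. I expect most of the remainder to be trioctylphosphine oxide and related phosphorus compounds on the surface, which is plausible for such small rods. Further washing might raise the hafnium content, but it could also strip the coating that lets them disperse.

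The powder then goes into the plastic, coating included. Reaching 10% hafnium takes 10 divided by 0.62, or about 16.1% filler. The permitted 20% would give 12.4% hafnium, so there is a useful margin. The filler would have to fall below 50% hafnium before the design failed.

During mixing and curing, the rods could clump or settle, and free ligand or residual chloride could interfere with the resin. However, the plastic cures with an even dispersion up to 25%, well beyond the loading required. That weighs strongly against a serious processing problem. Hafnium also has no plausible volatile form at this stage, so what is weighed in should stay there.

Finally, gamma attenuation depends on the elements present and their mass along the beam path. The monoclinic phase and rod shape are essentially irrelevant to it. Surface defects might matter if the particles had to emit light, but these only have to absorb radiation.

I would keep the synthesis and formulate at about 17% filler, giving roughly 10.5% hafnium. My one precaution is to measure the hafnium content of each new batch, since the ligand fraction may vary with washing. I am confident that this product meets the stated design, and I see no reason to change the route.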